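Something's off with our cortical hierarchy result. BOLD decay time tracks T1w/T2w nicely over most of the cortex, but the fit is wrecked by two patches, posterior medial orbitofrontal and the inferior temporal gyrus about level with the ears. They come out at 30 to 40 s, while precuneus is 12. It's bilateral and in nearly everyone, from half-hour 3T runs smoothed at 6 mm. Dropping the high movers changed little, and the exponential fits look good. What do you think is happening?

This is most likely susceptibility artefact. Those patches sit above the sphenoid sinus and mastoid air cells, where little BOLD signal survives. Smoothing suppresses thermal noise and can leave slow artefacts that fit an exponential well. This doesn't hold in every dataset, so check that decay time rises as voxel temporal SNR falls.

1. Drift is likeliest, from scanner heating or gradual head settling, which framewise displacement misses. Look for power below 0.01 Hz, then high-pass there and refit everywhere.
2. Breathing also shifts the field. If the patches track respiratory recordings or phase-encode translation, regress those out.

First, overlay the patches on unsmoothed mean EPIs to confirm dropout. Mask voxels below roughly half the median grey matter intensity before smoothing, so they can't contaminate neighbours. Then regress temporal SNR out of the decay map and test whether the remainder tracks T1w/T2w and replicates in independent data, though artefacts can replicate too. If long values persist, exclude those parcels on signal quality and report the fit both ways.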